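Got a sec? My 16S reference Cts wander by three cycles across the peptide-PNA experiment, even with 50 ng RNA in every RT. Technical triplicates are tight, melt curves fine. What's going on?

My best bet is that the RTs differ in real input or efficiency. Tight qPCR triplicates only vouch for the steps after the cDNA was made, and three cycles is about eightfold. I'd check these in order:

1. The 50 ng may be wrong. Phenol, DNA and free nucleotides inflate A260, so remeasure with an RNA-specific dye. Run no-RT controls too, and repeat the DNase if they're within about seven cycles.

2. Carryover may be inhibiting the RT. Repeat it on your earliest and latest samples with 50 and 5 ng. A gap well below 3.3 cycles suggests inhibition or saturation, so clean up the RNA or use less.

3. The 16S may be too abundant to measure properly. Cts below about 10 upset automatic baselining, so dilute the cDNA 1:100 to 1:1,000. If yours are that early, try this first.

4. Treatment may be damaging the cells. Suspect this if late Cts follow dose or growth inhibition and the rRNA looks degraded, then harvest earlier or lower the dose.

Plotting Ct by treatment and extraction batch is a free first check. For the next run, add a foreign RNA spike to the RT mix and validate two mRNA references, such as cysG and hcaT in E. coli. Hold off on calculating knockdown until your reference stays within about a cycle.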